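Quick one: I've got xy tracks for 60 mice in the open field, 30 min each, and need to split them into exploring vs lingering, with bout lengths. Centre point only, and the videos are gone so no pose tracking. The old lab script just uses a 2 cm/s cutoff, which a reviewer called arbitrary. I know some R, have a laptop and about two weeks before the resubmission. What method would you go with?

I'd fit a two-state hidden Markov model to step lengths and turning angles, using moveHMM or momentuHMM in R. It estimates the states from your data and accounts for their persistence, which answers the reviewer and gives you bouts directly. It will run comfortably on a laptop.

1. Clean the tracks. Remove impossible jumps, smooth lightly, and resample to about 2 to 5 Hz, because jitter at full frame rate looks like movement. Leave long gaps as missing.
2. Use a gamma distribution for steps and a wrapped Cauchy for angles, adding a zero mass if some steps are exactly zero. Drop the angles if they mostly reflect jitter or wall following.
3. Fit one model to all 60 mice, so the states mean the same thing in every group. Try about 20 sets of starting values and keep the best likelihood.
4. Decode with viterbi() and get bouts with rle(), separately for each mouse. Flag the first and last bouts as incomplete.
5. Plot tracks and speed traces coloured by state for about ten mice, and check the pseudo-residuals. If bouts break at isolated extreme steps, try a heavier-tailed step distribution, since light tails can let one outlier force a switch. If the slow state captures only complete immobility, try three states and merge the slower two. Don't choose by AIC alone, as it tends to favour extra states.
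6. Compare percentage time and median bout length, with the mouse as your unit.

If the fits misbehave after a few days, fall back on splitting tracks at stops and fitting a Gaussian mixture to each segment's log peak speed, placing the cutoff where the components cross. That follows the established lingering versus progression approach, and is also the better choice if you want comparability with that literature.

For the rebuttal, show the HMM alongside the original analysis with cutoffs from 1 to 5 cm/s. Agreement across them is your strongest argument. Define lingering as low locomotion, since centre points can't separate grooming, rearing and freezing.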